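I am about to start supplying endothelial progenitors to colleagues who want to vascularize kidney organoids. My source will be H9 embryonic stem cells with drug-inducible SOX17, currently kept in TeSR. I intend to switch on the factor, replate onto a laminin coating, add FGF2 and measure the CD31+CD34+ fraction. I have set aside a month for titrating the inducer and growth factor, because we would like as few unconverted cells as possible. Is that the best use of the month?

Spend the first part of the month growing your H9 cells in E8. After several passages in that medium, SOX17 and FGF2 turn about nine cells in ten CD31+CD34+. Cells taken from TeSR convert less efficiently, so your titrations would all begin with a handicap. Allow three passages, which is a sensible allowance and not an established threshold.

You can then use a standard induction. Start at 10% confluence in Advanced DMEM/F12 with 2.5 mM GlutaMAX and 60 μg/mL ascorbic acid. Feed daily, with doxycycline at 1 μg/mL until day 3 and 5 μg/mL until day 5. On day 2, replate on iMatrix-511 at 18,000 cells/cm² with 5 μM Y-27632, and supply 25 ng/mL FGF2 until harvest. E8-grown cells still depend on FGF2 for strong CD31 expression, but a larger dose buys nothing.

Stain for CD31 and CD34 together on days 5 and 8 to pick the day for handing cells to your colleagues. Set the titrations aside, and begin the move to E8 at your next split.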